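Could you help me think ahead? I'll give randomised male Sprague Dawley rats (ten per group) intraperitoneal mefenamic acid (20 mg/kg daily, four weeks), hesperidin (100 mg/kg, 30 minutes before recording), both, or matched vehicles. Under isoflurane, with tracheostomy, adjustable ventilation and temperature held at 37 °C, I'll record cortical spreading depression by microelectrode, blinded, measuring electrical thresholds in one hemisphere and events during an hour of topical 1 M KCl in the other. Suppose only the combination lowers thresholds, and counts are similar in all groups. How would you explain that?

Your two measurements test different things. Electrical threshold measures how easily a single wave starts. Continuous 1 M KCl is far above threshold, so the count also depends heavily on how quickly the cortex recovers between waves. A modest change in ignition can therefore leave counts unchanged.

Could blood pressure, pH or blood gases produce this pattern? They do influence spreading depression, but your rats are randomised and share the same anaesthesia and surgery, with temperature controlled and ventilation adjustable. Incidental variation would mainly add scatter. To explain the result, a substantial disturbance would have to occur only with both drugs, yet spare the KCl counts, which also respond to marked hypotension or disturbed gases. That is an unlikely explanation here.

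As for why both drugs are needed, each may have an effect too small to detect in ten rats, with their sum becoming visible. Alternatively, four weeks of mefenamic acid may alter prostaglandin signalling or ion channel activity so that the cortex responds differently to acute hesperidin. The interaction term in a two-way analysis of log thresholds would test whether the effect is more than additive, although it would not identify the mechanism.

I would conclude that the combination makes spreading depression easier to trigger, without detectably changing the cortex's capacity to generate repeated waves under strong, sustained stimulation.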